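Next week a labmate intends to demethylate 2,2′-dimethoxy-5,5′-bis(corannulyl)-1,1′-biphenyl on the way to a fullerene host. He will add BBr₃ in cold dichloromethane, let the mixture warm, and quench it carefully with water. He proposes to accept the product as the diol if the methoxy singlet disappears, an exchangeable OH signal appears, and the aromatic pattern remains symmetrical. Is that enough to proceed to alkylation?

Yes, his routine is sound. The similar-looking reaction that calls for a sulfur count is that of the bis(methylthio) analogue, which mainly becomes a dibenzothiophene with sodium tert-butylthiolate in DMF at 160 °C. Here neither substrate nor reagent contains sulfur, so there is none to lose or count.

BBr₃ cleavage of aryl methyl ethers ordinarily gives phenols. He should confirm that the six methoxy protons are gone and that two OH protons exchange with D₂O, then dry the diol and move on to the alkylation.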